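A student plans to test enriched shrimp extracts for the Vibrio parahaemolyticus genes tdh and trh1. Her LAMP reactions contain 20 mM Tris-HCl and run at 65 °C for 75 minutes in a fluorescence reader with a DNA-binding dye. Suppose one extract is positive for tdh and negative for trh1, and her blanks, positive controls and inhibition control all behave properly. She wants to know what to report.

Question 1: When can trh1 amplify from shrimp yet look negative?

This can happen in low-buffer LAMP read with a pH dye, where a signal appears only if enough acid accumulates to turn the indicator.

Question 2: Does her signal depend on that acid?

No, her reactions are buffered, and fluorescence reports the DNA product itself. A missed colour change cannot affect her result, so it calls for no second assay.

Question 3: What should she report?

Since her controls are valid, she should report tdh as detected and trh1 as not detected.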